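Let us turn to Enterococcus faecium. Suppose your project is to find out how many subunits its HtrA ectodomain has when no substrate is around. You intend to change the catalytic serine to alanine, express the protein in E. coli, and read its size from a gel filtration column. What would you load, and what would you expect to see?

Load the active wild type as well as your mutant, using one calibrated column, one buffer and matched concentrations. Expect a monomer from this wild type, although other buffers or higher concentrations might bring subunits together. Why run both? In pneumococcus, the wild-type ectodomain is also monomeric, despite the family's reputation for trimers, yet its serine-to-alanine mutant gives hexamer plus monomer without added substrate. The mutant alone would mislead you there. We don't know whether the enterococcal protein does likewise, so compare them, and if they disagree, take the resting state from the wild type.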